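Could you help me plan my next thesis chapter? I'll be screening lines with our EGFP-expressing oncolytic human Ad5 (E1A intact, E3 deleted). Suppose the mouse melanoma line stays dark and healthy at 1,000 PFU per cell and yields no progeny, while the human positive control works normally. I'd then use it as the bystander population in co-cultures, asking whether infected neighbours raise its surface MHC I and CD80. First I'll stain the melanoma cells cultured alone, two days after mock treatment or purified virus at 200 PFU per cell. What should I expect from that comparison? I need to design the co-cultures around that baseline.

A true bystander should respond only to its neighbours, whereas this screen shows only that the melanoma line makes no visible EGFP, survives and releases no virus. The human control rules out a dead stock, but nothing here shows that the mouse cells fail to take up or sense particles.

Could they simply lack the receptor? That is possible, and darkness at 1,000 PFU per cell would suggest poor delivery if EGFP has a constitutive promoter. But mouse cells commonly restrict human Ad5 after entry, and a reporter tied to late expression could stay dark throughout an abortive infection. Even with poor entry, 200 PFU usually means thousands of physical particles per cell, and sensing of capsids or incoming DNA needs no replication.

Which way would the markers move? Innate signalling through interferon and NF-κB tends to raise MHC I and can raise CD80. The familiar adenoviral reduction of surface MHC I depends largely on E3 gp19K, which this virus lacks. E1A can dampen interferon responses, but I can't assume enough is made here. Purification makes carried-over cytokines an unlikely contributor.

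So I wouldn't expect a safely flat baseline. I lean towards virus alone raising MHC I, and less certainly CD80, even while the cells stay dark and healthy, though this depends on the line retaining its sensing pathways. In co-culture, progeny from permissive neighbours would reach these cells, and a direct response would masquerade as a bystander effect in the EGFP-negative gate.

I'd design the chapter treating the melanoma cells as potentially virus-responsive. I'd extend the planned monoculture comparison to cover the doses the neighbours actually release, and include a co-culture arm with Ad5-neutralizing antibody added after the neighbours are infected, at a concentration that blocks any monoculture response. An increase that survives that block can reasonably be attributed to the neighbours.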